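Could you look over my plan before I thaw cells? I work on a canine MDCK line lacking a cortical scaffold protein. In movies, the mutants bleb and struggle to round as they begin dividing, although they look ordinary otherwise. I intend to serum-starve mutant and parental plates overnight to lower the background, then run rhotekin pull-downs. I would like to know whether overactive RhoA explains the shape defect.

Keep the serum in. Starvation depletes G2 cells, and a defect at mitotic entry makes those the cells you most need. Even a fed plate contains only a minority in G2, so a substantial change there may barely alter your band.

Set up three subconfluent plates per line, scheduled for a common harvest. Leave one cycling with vehicle. Give the second two 16–18 hour treatments with 2 mM thymidine, separated by an 8–9 hour release. Arrest the third in G2 with RO-3306, starting near 9 µM for 16–20 hours. Check DNA profiles first, and adopt the shortest exposures that enrich both lines similarly without killing them.

Harvest on ice straight from the block, since one line could outrun the other after washout. Use equal protein, normalize to total RhoA, and compare mutant with parental under each treatment in at least three independent runs. Your G2 lysates should contain abundant cyclin B1 and little phospho-histone H3.

The case for G2 rests on limited evidence from Rac1 loss, and your mutant may differ in another phase. If activity is elevated, film unsynchronized cells with Y-27632 or 5 µM blebbistatin to see whether rounding recovers.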